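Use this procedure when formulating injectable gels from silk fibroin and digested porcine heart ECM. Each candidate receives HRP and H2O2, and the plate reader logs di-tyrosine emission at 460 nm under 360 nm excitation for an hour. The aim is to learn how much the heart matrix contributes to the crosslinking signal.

Each reading combines new di-tyrosine with ECM background, which can fade for roughly ten minutes, more deeply with more peroxide.

1. Run matching ECM-only wells with both reagents, because starting baselines and peroxide-free controls miss this fading.
2. Zero those wells at their averaged trace's minimum and report the drop separately, since it masks early crosslinking. Evidence comes from one ECM source, so subtract normally if yours never dips.
3. Subtract starting values from silk and blends, then compare each blend with silk plus rezeroed ECM from that minimum onward, because their contributions may not add.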